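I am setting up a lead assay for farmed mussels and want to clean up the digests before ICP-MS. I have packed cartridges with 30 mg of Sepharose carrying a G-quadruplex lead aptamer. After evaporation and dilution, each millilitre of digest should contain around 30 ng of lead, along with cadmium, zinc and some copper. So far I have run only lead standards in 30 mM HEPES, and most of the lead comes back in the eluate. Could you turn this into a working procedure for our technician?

Replace the HEPES with 5 mM MgCl₂ alone at pH 6.0, and wash with a full 5 mL of it. In dilute buffer, the DNA backbone and support hold divalent metals whatever the sequence, so your standards could recover well on a cartridge that also collects cadmium. Magnesium suppresses this background, probably by occupying those sites, although that is unproven.

Have your technician run a poly-T control cartridge alongside the aptamer, starting with 30 ng each of lead, cadmium, cobalt, nickel and zinc. A scrambled aptamer makes a poor control because it keeps adjacent guanines.

1. Dissolve MgCl₂ hexahydrate at 1.02 g/L, adjust to pH 6.0 and chill. Keep conditioning, sample and wash solutions at 4 °C.
2. Condition with 5 mL to displace storage solution and EDTA.
3. Load 1 mL of sample made up in the same medium. Check the pH after adding standards or digest, since nothing buffers their acid.
4. Wash with 5 mL of medium. Stopping at 1 mL separates aptamer from control less well.
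5. Elute at room temperature with three 250 µL portions of 1 mM EDTA at pH 6.0. Stop the flow for seven minutes with each, because lead leaves slowly.
6. Measure every metal in the flow-through, wash and eluate. Percentage recovery is 100 × concentration × fraction volume / mass loaded.

Expect roughly 80% of the lead in the aptamer eluate, about 10% in the control eluate, and under 15% of each competitor. If the control holds much more, extend the wash or revisit the medium.

Then repeat both checks with spiked mussel digest, because salts from the sample can undo the selectivity even with magnesium present. Raise the lead load until recovery drops to find your capacity, probably 250–600 ng. Copper will still accompany the lead, as it binds both sorbents.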